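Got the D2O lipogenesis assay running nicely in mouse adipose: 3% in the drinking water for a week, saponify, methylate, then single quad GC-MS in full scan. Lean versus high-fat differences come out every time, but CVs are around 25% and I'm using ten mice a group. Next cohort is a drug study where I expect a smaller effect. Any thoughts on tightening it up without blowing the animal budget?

I'd switch from full scan to selected ion monitoring first. You're measuring a small rise above a natural M+1 of about 19%, so ion ratio precision matters. For methyl palmitate, monitor m/z 270 to 273 with dwell times around 25 ms, aiming for 15 to 20 points across the peak. Run unlabelled tissue at matching signal intensity, since the ratios drift with loading.

Before the next cohort, inject one existing extract five times in each mode and prepare one tissue five times. Scatter between injections points to the instrument, while extra scatter between preparations suggests sampling or background palmitate. Use solvent-rinsed glass and process blanks.

If both are tight, the variation is in the mice. Measure each animal's plasma water enrichment by acetone exchange, if you don't already, and normalise to it. An intraperitoneal bolus of about 20 µL/g of D2O saline gets them near plateau immediately. Sample the same part of the same depot at the same time of day, randomise by weight, and spread treatments across cages. Report newly made palmitate per depot too, since existing fat dilutes the fraction.

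Ten per group gives 80% power for roughly a 33% difference now, or 20% if you reach a CV of 15%. If that's insufficient, drop a dose level and put those mice into the main comparison.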